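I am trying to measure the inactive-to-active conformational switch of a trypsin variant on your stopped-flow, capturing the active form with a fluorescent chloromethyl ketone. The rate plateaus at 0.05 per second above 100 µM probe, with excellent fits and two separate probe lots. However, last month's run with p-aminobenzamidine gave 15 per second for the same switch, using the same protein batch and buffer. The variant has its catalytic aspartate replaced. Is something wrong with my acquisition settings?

Your settings are very unlikely to be at fault. The 0.05 per second plateau is most likely the rate of the probe's covalent chemistry. A chloromethyl ketone binds reversibly, forms a hemiketal with Ser195 and then alkylates His57. Replacing Asp102 leaves that histidine poorly oriented and the triad much less reactive, so alkylation can become far slower than the switch. That also gives a saturating rate, clean exponentials and agreement between lots. A trap only reports the switch when capture is the faster step.

p-Aminobenzamidine needs only a formed specificity pocket, so 15 per second is the better estimate.

The quickest check is to preincubate the variant with p-aminobenzamidine near its dissociation constant, then mix with the ketone and follow displacement, exciting near 330 nm and observing near 375 nm. Use an unlabeled ketone if the dye interferes. Displacement well ahead of the slow phase, which has a 14 second half-life, shows that the ketone occupies the site long before it reacts. You can also acid-quench samples between 5 and 120 seconds and measure labeling on an SDS gel, where I would expect about 0.05 per second. Use a logarithmic time base for the stopped-flow shots, since a long linear trace could hide a small fast phase.

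For the measurement itself, go back to p-aminobenzamidine. Use eight to ten concentrations spanning the dissociation constant, in at least fivefold to tenfold excess over enzyme, at last month's temperature. Record for about a second and average five or so shots. An observed rate that falls with concentration is strong evidence for a pre-existing equilibrium: the high-concentration limit gives the inactive-to-active rate, and the low-concentration limit approaches the sum of both directions if binding equilibrates quickly. If it rises instead, repeat with enzyme in excess to distinguish conformational selection from induced fit.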